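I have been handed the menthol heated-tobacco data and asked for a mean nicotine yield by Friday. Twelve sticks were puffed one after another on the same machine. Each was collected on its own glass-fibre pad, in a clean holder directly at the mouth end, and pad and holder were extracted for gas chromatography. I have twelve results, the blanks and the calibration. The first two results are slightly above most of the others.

Do those first two deserve special trust? They would if nicotine had travelled to an online analyser through shared tubing and a filter, where accumulating condensate can make later sticks read low and late. Here, though, each stick went straight onto its own pad, and whatever deposited was extracted and counted. Nothing ahead of the pad could build up between sticks.

I will check the calibration, subtract the blank and convert each result to milligrams per stick. Then I will report the mean and standard deviation of all twelve.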